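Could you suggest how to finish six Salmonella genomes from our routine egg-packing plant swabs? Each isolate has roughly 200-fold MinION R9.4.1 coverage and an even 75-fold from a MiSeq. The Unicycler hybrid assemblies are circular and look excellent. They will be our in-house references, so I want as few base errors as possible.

Most people would go straight to Illumina polishing, but that tends to leave dozens of errors, probably where short reads map ambiguously. My plan adds a step. First, give each assembly one medaka pass with the nanopore reads and your basecaller's matching model. Second, run NextPolish four times with the MiSeq reads. Between these steps, expect errors to jump from tens to thousands. Carry on anyway, because most are homopolymer slips that NextPolish removes easily, while the long-read repairs remain. You should finish with only a few errors per genome.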